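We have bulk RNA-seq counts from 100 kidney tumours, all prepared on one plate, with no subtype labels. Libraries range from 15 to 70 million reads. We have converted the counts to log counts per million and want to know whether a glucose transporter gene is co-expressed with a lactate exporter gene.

Start from how counts arise. Let L be log library size, computed from filtered raw counts. Model gene A's log count as

yA = cA + bA·L + eA,

where eA holds biology and noise, assumed independent of L. Counts per million subtracts L, leaving slope bA − 1. For two scaled genes, therefore,

covariance = cov(eA, eB) + (bA − 1)(bB − 1)·var(L).

Scaling assumes b = 1, but many genes depart from this, even on one plate with a clean PCA. Departures in the same direction raise the correlation, and opposite departures lower it, so co-expression can be invented or concealed.

The model suggests a test. Calculate each normalized gene's Spearman correlation with L. Without dependence, about 95% lie within ±2/√n, here ±0.2. Check both tails, and plot your two genes against L. If dependence is negligible, keep the scaling.

Otherwise, remove each gene's own slope. Lacking biological groups for replicate-based correction, regress each gene on L and correlate the residuals. This also removes any biology that tracks L, so confirm the pair on another platform.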